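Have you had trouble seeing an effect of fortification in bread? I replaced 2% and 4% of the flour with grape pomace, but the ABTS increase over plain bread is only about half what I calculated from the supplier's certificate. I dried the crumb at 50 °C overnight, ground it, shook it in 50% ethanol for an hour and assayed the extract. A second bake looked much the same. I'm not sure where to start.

Getting half the predicted increase is common in fortified bread. My first suspect is incomplete extraction, since pomace tannins bind to gluten, starch and fibre. Next is the certificate, which may reflect a different extraction or ABTS protocol, followed by real losses during baking and drying.

Start by putting the pomace itself through your extraction and assay. If it gives half the certified value, you've explained the gap and should use your own figure. Check the calculation on a dry basis too, because 4% of the flour is less than 4% of the loaf.

In the same run, extract plain ground crumb mixed with the equivalent amount of pomace. Low recovery there points to binding or masking by the bread. Try two or three 30-minute extractions with 70% acetone containing 1% formic acid, at about 10 mL per gram, and pool them. Use buffered ABTS, matched solvent blanks and a fixed reading time.

If that mixture recovers well, the shortfall arises during processing. Compare oven-dried crumb with fresh or freeze-dried crumb, correcting for moisture, and drop the overnight drying if it reads lower. Any remaining gap probably reflects binding or degradation during mixing and baking.

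Provided 4% gives roughly twice the increase of 2%, you have a sound fortification effect to report as extractable ABTS activity.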